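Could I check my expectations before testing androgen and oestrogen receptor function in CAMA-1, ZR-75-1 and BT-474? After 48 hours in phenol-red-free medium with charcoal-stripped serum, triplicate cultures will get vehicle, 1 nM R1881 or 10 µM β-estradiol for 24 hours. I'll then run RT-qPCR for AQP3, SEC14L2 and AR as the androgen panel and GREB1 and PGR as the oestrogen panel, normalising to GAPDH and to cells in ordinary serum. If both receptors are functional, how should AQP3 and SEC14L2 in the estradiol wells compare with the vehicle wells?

My starting thought is that AQP3 and SEC14L2 report androgen receptor activity, so they should stay flat if estradiol acts only through the oestrogen receptor. I need to check whether that is the only difference between those wells and vehicle.

The ordinary-serum calibrator contains hormones, but it divides both values equally and cancels in that comparison. GAPDH wouldn't cancel if oestrogen raised its expression, though I'd expect a modest shift that a second reference gene would reveal.

The dose worries me much more. At 10 µM, estradiol is roughly a thousand to ten thousand times above what is needed to saturate the oestrogen receptor. It is also a weak androgen receptor agonist, with an affinity very roughly a hundredfold below that of a potent androgen. Here it is present at ten thousand times the R1881 concentration, which more than makes up that gap, even allowing for serum binding. Stripped medium leaves almost no androgen to compete with it. So the estradiol wells should have both receptors engaged, and vehicle subtraction cannot separate their effects. Oestrogen receptor cross-talk could dampen the androgen response differently in each line, but I wouldn't count on it restoring baseline.

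I therefore expect AQP3 and SEC14L2 to be higher in the estradiol wells than in vehicle, possibly approaching the R1881 response, with the size varying by line. That would most likely reflect direct androgen receptor activation, and wouldn't show that these genes are oestrogen receptor targets. For a selective test I'd use 1–10 nM estradiol, where GREB1 and PGR should rise while AQP3 and SEC14L2 stay near vehicle. If 10 µM must stay, I'd add an enzalutamide or AR knockdown arm, which should reduce their induction.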